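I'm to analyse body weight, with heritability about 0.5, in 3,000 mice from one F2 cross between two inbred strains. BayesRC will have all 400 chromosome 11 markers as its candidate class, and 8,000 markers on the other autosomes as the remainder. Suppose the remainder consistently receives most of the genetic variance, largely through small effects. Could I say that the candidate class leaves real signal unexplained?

A small class set against a large one makes me think of misplaced credit. Weak effects can pass to correlated substitutes, which is how BayesRC can put hundreds or thousands of them outside a complete annotation. With interspersed classes, I'd need simulations on my own genotypes to judge how much had crossed.

But that transfer needs correlation between the classes. Mine occupy separate chromosomes, which assort independently in this F2. Every marker linked to a chromosome 11 variant is already in the candidate class, so the remainder has no linked substitutes with which to capture its variance.

I could therefore take the result at face value: other chromosomes contribute to weight in this cross. I'll run the planned fit and report each class's variance with its credible interval.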